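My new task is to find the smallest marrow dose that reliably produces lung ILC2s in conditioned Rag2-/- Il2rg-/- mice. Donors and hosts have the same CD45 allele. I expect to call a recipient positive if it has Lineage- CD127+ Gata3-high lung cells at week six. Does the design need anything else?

It needs a zero dose. Some of these mice have a few such cells without receiving marrow, so a failed graft could score positive. That isn't consistent between labs, which means checking about three of ours, conditioned identically, against a wild-type lung.

If I see host cells and they lack ST2 and CD25, I'll require both markers for mature donor ILC2s, gating against the zero-dose lungs. Counts near background will need genotyping of sorted cells. I'll build the titration with the no-marrow group as its first arm.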